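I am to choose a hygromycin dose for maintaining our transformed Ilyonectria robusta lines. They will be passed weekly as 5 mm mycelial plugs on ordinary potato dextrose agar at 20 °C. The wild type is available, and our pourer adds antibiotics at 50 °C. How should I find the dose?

Heat damage to the drug is the obvious worry, but it goes in after the agar has cooled.

Transformation work makes me look for a concentrated supporting ingredient that nobody varies, since sheer abundance can turn weak effects into strong ones. Strong phosphate buffer, harmless alone, can greatly worsen the inhibition of bacteria by organic acids.

With Ilyonectria protoplasts, the ingredient to watch is the sugar in the buffer and PEG solution. For unknown reasons, mannitol at 200 g/L works where sorbitol and sucrose nearly fail. But plugs have cell walls, and these plates contain no osmotic stabiliser and involve no DNA delivery.

So I'll run a normal dose series on the maintenance agar, with 0, 10, 25 and 50 µg/mL in triplicate. I'll take the lowest dose that stops the wild type while letting our lines grow, with no sugar screen.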